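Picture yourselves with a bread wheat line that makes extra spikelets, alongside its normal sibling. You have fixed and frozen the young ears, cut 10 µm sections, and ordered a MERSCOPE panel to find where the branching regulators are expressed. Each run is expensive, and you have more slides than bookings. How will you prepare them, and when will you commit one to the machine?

Digest by the clock, and choose by fluorescence. Good wheat sections may never turn transparent, most likely because their walls remain. So view DAPI-channel autofluorescence, bleach for three to eight hours in 70% ethanol, and look again at the same settings. After hybridizing and embedding, clear for one day with proteinase K at 47 °C, then hold without it at 37 °C for one to four days. If background is still bright on run day, bleach three hours more. Stain, and load once background is down and DAPI picks out the nuclei. These are working timings, so check them against your decoded data.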